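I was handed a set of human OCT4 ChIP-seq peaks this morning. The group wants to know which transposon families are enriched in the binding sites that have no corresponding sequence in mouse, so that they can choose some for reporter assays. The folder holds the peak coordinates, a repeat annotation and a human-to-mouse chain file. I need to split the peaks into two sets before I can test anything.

Taking liftOver's failures as my test set would mix in many shared sequences that its chains simply missed, distorting the enrichments. Permissive settings won't cure that, but an independently built alignment misses different regions. I'll run liftOver at minMatch 0.1 and also query Ensembl EPO on matching assemblies, accepting any peak with a base aligned to a mouse base. Only peaks failing both enter my test set. It might halve, though that estimate is weakly supported, so I'll count the rescues myself and spot-check their flanking gene order.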